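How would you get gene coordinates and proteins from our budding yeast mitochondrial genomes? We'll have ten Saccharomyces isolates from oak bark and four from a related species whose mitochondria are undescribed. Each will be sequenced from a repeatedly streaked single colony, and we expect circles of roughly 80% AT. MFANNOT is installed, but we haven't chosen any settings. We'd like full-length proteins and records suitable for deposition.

Mixed cultures are the familiar hazard with wild isolates, but your repeated streaking deals with that.

The choice needing care is one that looks like a simple description of the organism, yet also sets the program's search rules. A symbol can have a valid meaning inside a message without marking where a message begins. Software that equates the two will find false beginnings wherever that symbol is abundant.

You would naturally select table 3, the yeast mitochondrial code, in which AUA means methionine. MFANNOT then also treats AUA as an initiator, a role not established in these genes. At 80% AT, many starts would slip upstream, and you would deposit overlong proteins with perfectly intact reading frames.

Run all fourteen genomes with table 4 (`-g 4`) to define the coordinates, and decide on translation afterwards. For Saccharomyces, join the exons and translate them with table 3, replacing MFANNOT's proteins. For the undescribed species, infer the code with Codetta or from conserved alignment positions. If CUN encodes leucine, keep table 4, and if it encodes threonine, use table 3. Should AUA appear to remain isoleucine alongside threonine at CUN, consider a custom table, bearing in mind that inference is weak for rare codons. Finally, check for AUG starts that align with curated homologs, and make each record name the table that you actually used for translation.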